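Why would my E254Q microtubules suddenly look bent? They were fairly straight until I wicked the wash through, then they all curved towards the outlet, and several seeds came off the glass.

The wash almost certainly bent them. Curving towards the outlet as seeds detach points to flow drag rather than the mutation, and stable E254Q microtubules can grow long enough to be especially vulnerable.

Watch for a minute without flow. Free ends should straighten, while any that stay curved are probably pinned to the glass and should be left out of shape measurements.

Next time, exchange 5–10 µl at a time using a narrow filter paper tip, keeping a drop at the inlet so that no air enters. Shorter microtubules also help. If seeds still lift, use fresh NeutrAvidin and biotin-PEG glass with about 20% biotinylated tubulin in the seeds, assuming that is your attachment, or add everything in the growth mix and skip the wash.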